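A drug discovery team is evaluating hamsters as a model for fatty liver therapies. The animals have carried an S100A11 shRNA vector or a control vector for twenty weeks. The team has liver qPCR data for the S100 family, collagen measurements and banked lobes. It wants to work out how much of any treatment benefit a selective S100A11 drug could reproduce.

Twenty weeks of silencing were checked only through RNA. At steady state, protein = mRNA × translation rate / degradation constant, so protein can fall with mRNA unchanged. Limited mouse evidence suggests S100A10 does this during sustained S100A11 knockdown, unnoticed in brief cultures. Outcomes would then reflect both losses, potentially overstating fibrosis benefit and concealing tumor protection. Hamsters may differ, so blot both proteins in the banked lobes and calculate normalized treated/control ratios. If S100A10 drops, silence it alone to establish its effect on steatosis, where laboratories' findings conflict.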